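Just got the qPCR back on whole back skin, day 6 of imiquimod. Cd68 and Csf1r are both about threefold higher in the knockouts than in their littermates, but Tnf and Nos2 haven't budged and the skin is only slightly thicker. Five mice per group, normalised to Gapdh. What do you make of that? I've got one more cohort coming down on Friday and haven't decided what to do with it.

My best bet is that the knockout skin contains more monocytes and macrophages without being much more inflamed. Both markers rising together fits that, but Ly6G+ cells such as neutrophils can also express both, and whole-skin RNA can't distinguish more cells from more transcript per cell. Flat Tnf and Nos2 say little about activation, since other cells express both and this model runs mainly on IL-23 and IL-17.

Before Friday, run Il17a, Il23a, S100a8 and Ccl2 on the existing cDNA. Add a second reference such as Rplp0 or Tbp, because Gapdh can shift in hyperplastic skin, and check that one or two mice aren't driving the difference.

I'd use the new cohort to count cells, keeping the same regimen and day 6 endpoint. Digest a fixed area and stain for viability, CD45, CD11b, Ly6G, Siglec-F, CD64, Ly6C and MHCII, with counting beads. Count Ly6G+ cells separately before gating monocytes and macrophages. Fix an adjacent strip for epidermal thickness and macrophage staining with a Ly6G co-stain, which also rescues you if the digest fails, and freeze another for RNA. If numbers allow, leave three per genotype untreated, since the difference may predate imiquimod. Otherwise, take distant untreated skin as a rough guide.

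Extra Ly6C-high, Ly6G-negative cells would point to monocyte recruitment, while an excess in untreated mice would suggest a larger resident pool. If counts match by both flow and histology, measure expression in sorted macrophages, so sort some into lysis buffer that day if you can.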